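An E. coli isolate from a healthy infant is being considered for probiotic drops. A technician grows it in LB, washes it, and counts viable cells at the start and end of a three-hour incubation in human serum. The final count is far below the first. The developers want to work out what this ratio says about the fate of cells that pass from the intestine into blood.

With average division rate g and killing rate k, F = CFU(t)/CFU(0) = exp[(g − k)t]. Both rates can depend on prior growth conditions, so g − k can be negative after LB yet positive after minimal medium. One culture therefore cannot establish the sign for intestinal cells.

Hence, measure F after parallel growth in LB and M9 glucose, and judge by the larger value, with F > 1 indicating replication. Limited evidence places gut-derived cells nearer M9 cultures, so confirm where possible with uncultured bacteria from the feces of singly colonized mice.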